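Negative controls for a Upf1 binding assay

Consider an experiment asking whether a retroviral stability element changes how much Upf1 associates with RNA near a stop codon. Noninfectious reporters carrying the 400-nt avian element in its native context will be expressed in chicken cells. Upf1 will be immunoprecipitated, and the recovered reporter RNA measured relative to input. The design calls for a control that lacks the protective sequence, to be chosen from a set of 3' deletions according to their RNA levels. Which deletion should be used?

Most investigators would pick the smallest deletion that lowers RNA abundance, especially if the next two lower it as well. For this element, that choice leaves the whole protective core in the supposed negative control. Removing about 40 to 120 nt reduces activity, but slightly larger deletions that eliminate a flanking hairpin return it to near normal. The reason the shorter deletions fail is unsettled. Any binding difference they produce therefore cannot be credited to loss of the protective sequence.

Locate the core first, and then design the control.

1. Mark the predicted structures on the deletion map. Add two or three cuts beyond the inactive ones, making sure that one removes the neighbouring hairpin in full.

2. Measure RNA in replicate, together with the intact element and a reporter that has none.

3. Place the 3' boundary at the shortest construct that remains active. Here it lies about 150 nt inside the original end. Everything beyond it is dispensable at this site, however poorly the intermediate constructs perform.

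4. Map the 5' end in the same way, and combine the two trims. This element has a 155-nt core.

5. Test each construct under both wild-type and dominant-negative Upf1. Protected RNA remains near normal in either condition, while RNA without the element rises when decay is blocked.

6. Build a control in which scrambled sequence of equal length replaces the core, preserving spacing. Use the same paired test to verify that it has lost protection.

Keep these reporters at the native stop codon. Just after a premature stop further upstream, the core fails although the full element works, so a binding experiment there should start with the flanks included.

For the present assay, compare the intact element with the verified core replacement and the no-element reporter, and leave the shallow deletions out of the negative controls.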